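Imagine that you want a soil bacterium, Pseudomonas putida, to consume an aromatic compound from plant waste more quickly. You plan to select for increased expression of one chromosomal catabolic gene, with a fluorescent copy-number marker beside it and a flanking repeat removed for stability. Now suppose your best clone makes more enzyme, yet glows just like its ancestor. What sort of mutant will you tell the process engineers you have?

It's tempting to answer, "A promoter mutant." But which gene did you count? You counted the neighbor. In E. coli selected on galactose, galK can gain copies while the marker beside it stays level. Taking away a flanking repeat makes amplification much less common, and yet it still happens. For this Pseudomonas locus the question is open, so we allow for it and count the catabolic gene itself.

Streak the population. Take a high producer and an ordinary sibling, grow them overnight in the selection medium, and extract DNA. Run qPCR in triplicate on your gene and on a faraway reference, with the single-copy ancestor alongside. A genomic dilution series tells you each reaction's amplification factor per cycle. Raise that factor to the ancestor's Ct minus the clone's, then divide your gene's answer by the reference's. That's the Pfaffl ratio.

A ratio clearly above the sibling's and ancestor's means amplification, and you retest every similar clone. Sequence the promoter as well, and tell the engineers "single-copy promoter mutant" only when you have both a ratio near one and the mutation in hand.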